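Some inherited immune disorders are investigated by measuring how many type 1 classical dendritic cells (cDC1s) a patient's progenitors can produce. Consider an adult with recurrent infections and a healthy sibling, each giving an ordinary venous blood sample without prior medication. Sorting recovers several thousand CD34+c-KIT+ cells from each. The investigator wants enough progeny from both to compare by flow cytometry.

Even healthy progenitors from non-mobilized blood can stall in cytokines and grow poorly on OP9 stroma, mimicking a defect. Skip pre-expansion. Seed 1,000 per round-bottom well onto 2,250 irradiated human bone marrow mesenchymal stromal cells and 750 irradiated OP9-hDLL1 cells. Culture for 14 to 21 days with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Healthy cells should multiply roughly 100-fold, about ten times the yield on OP9/OP9-hDLL1, with proportionally more cDC1-like cells. Results differ between laboratories, so compare both feeder mixtures on healthy blood before using the patient's sample.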